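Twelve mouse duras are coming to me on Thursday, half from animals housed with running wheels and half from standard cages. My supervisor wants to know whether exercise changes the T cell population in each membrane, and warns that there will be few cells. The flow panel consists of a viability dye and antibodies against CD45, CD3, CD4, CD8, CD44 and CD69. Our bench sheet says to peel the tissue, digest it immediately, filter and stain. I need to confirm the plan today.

Dura does call for a change of order when the readout is cytokine staining after restimulation. Dissociated dural cells are reported to survive hours of PMA and ionomycin poorly, so for that job I would stimulate the membrane whole before adding enzymes.

Thursday's antibodies, however, all recognize surface markers, which I want to see as they were at collection. Nothing gets stimulated, and the bench sheet is right. Adding an activation step would actually spoil the measurement by inducing CD69.

I will collect into ice-cold PBS and move each membrane straight to 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. After 30 minutes at 37°C, I will vortex, pipette firmly, strain at 70 µm and wash twice in cold PBS. The cells can then be stained in a V-bottom plate. I will alternate between housing groups as I work and report live T cell counts beside the subset percentages.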